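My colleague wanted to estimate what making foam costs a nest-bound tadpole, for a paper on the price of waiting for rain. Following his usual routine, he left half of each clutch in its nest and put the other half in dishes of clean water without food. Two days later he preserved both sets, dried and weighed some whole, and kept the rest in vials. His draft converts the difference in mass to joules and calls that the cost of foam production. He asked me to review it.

The cost estimate holds only if both sets drew on yolk alone, and nothing in the draft shows that they did. Two days is long enough for tadpoles in apparently clean dishes to fill their intestines and form feces while their nestmates' guts are still stuffed with yolk. Any mass gained from biofilm or debris would be booked here as energy spent on foam.

The most valuable next step is to open the vials. He should photograph the underside of each tadpole from both sets under a dissecting microscope, cutting the belly wall where it hides the gut. Each needs separate ratings for yolk, foreign matter and feces, with the nest animals as the standard. Support for this concern is only qualitative and comes from a single species, so his own specimens are the best test.

He will also need a repeat with samples at the split and at several shared ages, some early enough that yolk is still visible. The same ratings will date the onset of ingestion, and the yolk budget must stop before it. If onset comes too soon, he can try washing the tadpoles, filtering their water and replacing dishes frequently, followed by another gut inspection.

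Whole-body weights should give way to separate tissue and yolk weights. For each clutch and treatment, efficiency is the increase in dry tissue divided by the decrease in dry yolk. Swallowed matter must be kept out of both, although it can share the coils with yolk. If it accounts for a fraction f of the increase, efficiency comes out 1/(1 − f) times too large. Flushing the gut cannot undo growth from earlier meals.

Lastly, he should see whether the dish animals pull ahead before foreign matter shows up. If they do so only afterward, or inspection fails, he should drop the cost figure and report greater aquatic growth, possibly from yolk use, incidental feeding or both. Even an earlier gap would not isolate foam making, since nests and dishes differ in other ways.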